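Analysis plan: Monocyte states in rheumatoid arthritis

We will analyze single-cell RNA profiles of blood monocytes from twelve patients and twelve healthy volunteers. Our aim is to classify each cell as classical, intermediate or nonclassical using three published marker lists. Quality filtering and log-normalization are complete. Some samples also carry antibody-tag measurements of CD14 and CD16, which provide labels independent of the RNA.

Adjusted Neighborhood Scoring (ANS) will be the primary method. Conventional scoring samples controls from 25 expression bins, the highest of which is very broad. Roughly its lower two-thirds of genes score too low and its upper third too high. Markers often lie there, so even lists with no overlap receive different offsets, which can drive closely related monocytes into a single class. Matching controls closely to each marker addresses this directly.

**Procedure.** We will pool monocytes from all participants, since scoring samples individually would alter the controls and magnify batch effects. Genes will be sorted by mean log-normalized expression in this pool. With control size c = 100, markers among the 50 most expressed genes will be excluded as unmatchable. If a list becomes too short, we will add markers or reduce c, keeping the exclusion at c/2.

For each signature, we will delete its genes from the sorted list and calculate the rolling average of gene means across windows of c genes. Each marker's controls will be the window with the average nearest its own mean. Every cell will receive

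score = mean over markers of (marker expression − mean expression of its controls),

and will be assigned to its highest-scoring class.

**Validation.** Each signature should have a pooled mean near zero. We will plot scores within antibody-defined groups and investigate any signature that leads in all of them. Against those labels, we will compare the balanced accuracy of our assignments with that of ten-fold cross-validated logistic regression on the three scores. Much better regression performance will indicate mismatched scales, whereas poor performance by both will prompt revision of the signatures.

**Interpretation.** Some misclassification is expected, and borrowed lists may transfer poorly. Scores depend on the pool's composition and will not be treated as proof that a state exists. We will also report continuous scores to preserve transitions.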